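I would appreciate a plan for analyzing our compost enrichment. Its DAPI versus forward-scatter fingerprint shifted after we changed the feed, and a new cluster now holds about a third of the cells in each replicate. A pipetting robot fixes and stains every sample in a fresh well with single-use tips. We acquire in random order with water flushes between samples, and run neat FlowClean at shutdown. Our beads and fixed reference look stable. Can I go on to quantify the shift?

Yes, go ahead with the usual analysis. FlowClean becomes a suspect when a sampler washes its shared staining chamber with strong cleaner, rinses briefly and then incubates the next cells there. Residue is thought to alter those cells, imitating a community change. Your cells incubate in new wells and touch only new tips during preparation, while the cleaner runs after acquisition. You can leave the shutdown procedure as it is.

1. Exclude beads and background consistently across all files.
2. Draw one gate template covering the clusters present before and after the feed change, and apply it to every sample.
3. Divide each gate's count by the total cell count to obtain relative abundances.
4. Calculate Bray–Curtis dissimilarities, and compare the change over time with the variation among replicates.
5. Plot the new cluster's abundance against time, alongside unchanged-feed controls if you have them.

If the difference clearly exceeds replicate variation, report it as a biological shift in the fingerprint. Identifying the organisms involved would take further work, such as sorting and sequencing.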